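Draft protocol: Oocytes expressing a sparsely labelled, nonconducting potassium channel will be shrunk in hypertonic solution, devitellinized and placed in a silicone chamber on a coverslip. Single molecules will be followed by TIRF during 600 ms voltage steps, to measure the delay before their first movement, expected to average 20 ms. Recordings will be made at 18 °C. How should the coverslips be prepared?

Comments: Voltage errors from large ionic currents are the customary concern, but this channel doesn't conduct.

More important is that the observed surface will sit on an insulating support. Current can enter only from the rim, and the thinner the intervening liquid, the longer that surface takes to charge. An oocyte sealed to bare glass may lag by 10 ms or more, which would be scored as part of each molecule's delay.

The coating must therefore preserve a conducting, hydrated gap within TIRF's reach of about 100 nm. A blocking protein adds little height. Large polyethylenimine (PEI), though positively charged, does the job.

1. Clean the glass in piranha solution, only with training, a fume hood and protective equipment. Keep organics away and never seal it.
2. Rinse copiously and store under water. Just before use, dry under nitrogen and fit the chamber.
3. Fill with 750 kDa PEI in recording saline, at about 8.6 mg/mL, for 30 minutes.
4. Rinse extensively with saline, leave filled, and lower the peeled oocyte in.
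5. Using di-8-ANEPPS on separate oocytes, check that the underside charges several times faster than 20 ms.
6. Confirm that single molecules remain visible and that their averaged traces match the macroscopic response.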